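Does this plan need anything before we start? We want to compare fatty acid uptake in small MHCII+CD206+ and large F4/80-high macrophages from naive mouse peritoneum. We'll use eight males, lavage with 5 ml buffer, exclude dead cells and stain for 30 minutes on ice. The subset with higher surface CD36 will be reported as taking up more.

**Best answer:** Your last sentence turns an amount at one location into a throughput. Amounts are set by removal as well as delivery, so the two can disagree. Migration researchers meet this when a movement defect leaves abdominal macrophage numbers unchanged, perhaps because fewer arrive and fewer depart.

For you, the location is the cell exterior, and chilling freezes the receptor's distribution. MHCII-high macrophages gain surface CD36 within 20 minutes at 37 °C, possibly by releasing a hidden pool. You would report residents as the winners, although the smaller, dimmer cells take up more BODIPY C16. Intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts all side with uptake.

Add a direct assay before staining: 5 µM BODIPY C16 in RPMI with 0.5 mM BSA, for 20 minutes at 37 °C. Wash twice in cold BSA buffer, stain and acquire immediately. Base your claim on that signal, paired by mouse. If you also report CD36, show cold and warmed values separately for each subset.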